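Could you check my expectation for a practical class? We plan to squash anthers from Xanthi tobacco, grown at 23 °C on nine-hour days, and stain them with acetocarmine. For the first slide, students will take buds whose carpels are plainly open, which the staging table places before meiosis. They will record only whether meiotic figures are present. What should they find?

You are reading the anther's progress from a neighbouring organ, which can go wrong when that organ keeps one appearance across the event of interest. Tobacco carpels do stay open for about two days after the inner tapetum arrives, so some of your anthers may be a stage further on than the table implies.

For that to change your answer, though, open carpels would have to persist until meiosis. In your conditions they fuse between five and six days after initiation, and meiosis comes at about nine. Even the oldest plainly open bud is days short of it.

Your students should find no meiotic figures, although they may see ordinary mitoses. Pick the buds by their open carpels as planned, and have the slides labelled premeiotic.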